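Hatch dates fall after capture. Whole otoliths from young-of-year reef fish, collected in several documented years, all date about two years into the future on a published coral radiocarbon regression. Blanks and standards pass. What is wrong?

Most likely the regression sits slightly high for the water your fish grew in, which can happen however tightly it fits the coral. At a typical decline of 2 to 2.5‰ a year, otoliths only 4 or 5‰ below the line will date two years late, and adults dated the same way would come out two years too young. Since your fish's ages are known, you are effectively testing the reference. There are three possibilities to consider.

1. The habitat differs from the coral's. Upwelling, rivers or groundwater can supply older carbon to nurseries. Check why and how the coral was sampled, but don't infer the offset's sign from its site, since even a coral near a river can read higher than local fish. Expect a fairly steady offset across years, perhaps varying by site, and correct it with a local reference.

2. The line fits your years poorly. If your collections lie near or beyond the end of the coral record, or the offset drifts with time, refit with more recent data.

3. The calculation is off. Rounding a published slope can shift dates by years when it is multiplied by a calendar year, so refit from the original data. Also confirm that both datasets use the same decay correction.

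Do the calculation check first because it's quickest, then plot residuals by site and formation date, midway between hatch and capture. If they lie within the prediction band, two years is within the uncertainty for any one fish, though a consistent offset still matters for validation.

If it persists, use your juveniles to set a local intercept, keeping the coral slope if they support it, and carry that uncertainty into ages for adults from the same nurseries. Fill missing years with edges of archived adult otoliths from comparable water with known capture dates.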